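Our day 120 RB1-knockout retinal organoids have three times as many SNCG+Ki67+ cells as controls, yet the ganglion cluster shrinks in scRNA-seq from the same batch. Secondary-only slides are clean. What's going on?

My best bet is that most double positives are proliferating cone precursors. Without RB1 these can express SNCG, so they stain as ganglion cells but cluster with cones. I'd check, in order:

1. They are cone precursors. Co-stain SNCG, Ki67 and CRX, confirming overlap cell by cell in z-stacks. Apical position is another clue. Recount only CRX-negative cells, checking any still cycling for the progenitor marker VSX2. Adding RBPMS alone may not settle it, since several ganglion markers can be affected.
2. The cluster shrinks only proportionally, diluted by expanding cone precursors or depleted during dissociation. Preserved CRX-negative SNCG+ numbers per organoid would reveal this.
3. Ganglion cells are dying or never form. Co-stain SNCG and CRX with cleaved caspase-3, though this misses earlier death.
4. Cycling ganglion cells cluster elsewhere. Look for POU4F2 and ISL1 without CRX in proliferating clusters and among cells your mitochondrial filter discarded.

Start with the reanalysis, since it's free: remove doublets and look for SNCG and GAP43 in cycling cones. If that's ambiguous, stain days 60 to 90 too, before controls lose most ganglion cells.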